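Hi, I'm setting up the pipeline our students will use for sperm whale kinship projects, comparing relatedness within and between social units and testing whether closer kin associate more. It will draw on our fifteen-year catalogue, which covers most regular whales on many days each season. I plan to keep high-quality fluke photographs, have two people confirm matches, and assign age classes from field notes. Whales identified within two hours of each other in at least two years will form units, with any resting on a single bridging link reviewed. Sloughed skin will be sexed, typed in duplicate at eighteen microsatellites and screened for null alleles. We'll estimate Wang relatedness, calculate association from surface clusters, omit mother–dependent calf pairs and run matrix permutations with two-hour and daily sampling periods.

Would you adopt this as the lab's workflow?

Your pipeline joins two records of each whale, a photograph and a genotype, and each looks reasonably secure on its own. The unit list is less secure, because it compresses fifteen years into one membership. Would whales that qualify in any two years really have lived together throughout? Links never expire, so gradually merging units, or matrilines that are often apart, could be lumped together. They would share many links and pass your bridge review. Within-unit relatedness could then be diluted, and a correlation between kinship and association could largely reflect two families keeping their own company.

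The smallest useful check needs no new fieldwork. For each provisional unit and well-observed year, calculate half-weight indices from daily surface clusters and look for subsets, with modularity above roughly 0.3 as a guide. Then tabulate the days those subsets spent together and apart, ignoring genotypes.

If no subdivision appears in well-sampled years, the unit can stand, although sparse years prove little. A sustained rise from separation to near-constant company indicates a merger, so keep the original units and record its timing. Association that rises and falls suggests one unit with subgroups, which should be labelled. No firm cutoff separates those last two patterns.

I would adopt the workflow with this yearly check required before the unit list is fixed, and have students repeat the kinship tests pooled and split wherever subsets appear.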